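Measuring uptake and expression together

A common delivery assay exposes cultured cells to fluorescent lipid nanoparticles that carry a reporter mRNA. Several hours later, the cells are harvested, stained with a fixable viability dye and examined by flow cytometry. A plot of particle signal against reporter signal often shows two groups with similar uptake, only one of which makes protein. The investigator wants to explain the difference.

Establish the silent group's health before invoking slow expression or endosomal trapping. The particles themselves can damage cells, sparing uptake while nearly abolishing expression. In HeLa cells, eFluor 450 can leave roughly half of these unflagged, and other combinations need checking.

Overlay the silent events on a scatter plot, then stain an unfixed, treated sample with propidium iodide and Annexin V in calcium-containing buffer. Report stain-positive cells with reduced forward scatter as damaged or dying. Reserve delivery explanations for cells that scatter normally and are negative for both stains.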